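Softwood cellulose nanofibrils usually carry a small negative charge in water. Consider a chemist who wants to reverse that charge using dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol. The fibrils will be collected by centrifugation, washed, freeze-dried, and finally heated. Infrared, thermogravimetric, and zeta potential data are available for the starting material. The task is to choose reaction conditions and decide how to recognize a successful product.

Bring the mixture to pH 8 and allow a full day before any washing. Standard silane practice favors pH 4, where silanols persist until an oven condenses them. When washing comes first, that stability becomes a liability, and even a large excess may leave almost no residue. Near pH 8 the silane is retained, most likely because it condenses while still in contact with the fibrils.

For each gram of dry cellulose, stir about 60 mmol of silane, supplied in methanol, in water at pH 8 for two hours. Add fibrils dispersed in methanol to reach roughly 2:1 water/methanol, reset the pH, and stir unheated for 24 hours. Wash, freeze-dry, and cure, beginning with 110 °C for one hour.

After ethanol washing, a successful product has a positive zeta potential, stronger alkyl infrared bands, and extra mass losses near 230 and 470 °C. None of these proves covalent grafting. The price of retention is some aggregation, visible by electron microscopy. Other silanes and oxidized fibrils need their own retention checks.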